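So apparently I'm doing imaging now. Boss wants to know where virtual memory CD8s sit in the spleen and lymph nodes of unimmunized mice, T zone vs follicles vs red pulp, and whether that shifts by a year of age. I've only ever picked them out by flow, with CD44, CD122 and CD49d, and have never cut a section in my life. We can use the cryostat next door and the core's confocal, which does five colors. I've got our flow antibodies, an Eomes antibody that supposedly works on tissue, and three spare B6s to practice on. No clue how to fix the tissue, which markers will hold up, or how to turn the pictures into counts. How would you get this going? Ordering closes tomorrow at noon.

I'd use lightly fixed frozen sections and count CD8+ CD44-high Eomes+ cells, split by Ly49. Ly49+ regulatory CD8s share those markers and tend to peak around one year, so they could mimic a shift in location. Their share may differ in your mice, and CD122 and CD49d are unreliable on sections, so check by flow on half of each spleen how many such cells are CD49d low and Ly49 negative, especially at one year.

1. Order paraformaldehyde, sucrose, OCT, molds, charged slides, a barrier pen, Triton, blocking serum, mountant and an Alexa Fluor 647 secondary for Eomes. Add CD8β (avoids dendritic cells), CD44, Ly49C/F/I/H (clone 14B11), B220 and CD169 conjugates, confirming colors with the core today. Put Ly49 and CD169 in one color for use on adjacent sections. Your flow antibodies may work, but avoid tandems.
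2. Fix in 1% paraformaldehyde overnight at 4°C, sink in 30% sucrose, freeze in OCT and ask next door to help cut 15 µm sections.
3. Block with serum and 0.3% Triton, then stain overnight at 4°C. If your Eomes antibody is rat, finish its secondary and block with rat serum before adding conjugates.
4. Tile at 20x to 40x and segment in QuPath. B220 marks follicles and CD169 outlines white pulp. Report cells per mm² and per total CD8s in each zone, averaging three sections per mouse.

Use one mouse for cutting and titration, one for fixation adjustments and one for rehearsal. Test Eomes and Ly49 first, with a no-primary control. If Eomes fails, report CD44-high CD8s as memory phenotype. If Ly49 fails, say your counts include both subsets. Then compare about five sex-matched mice per age, stained together.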